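When cells fail to do something, how do you know that they can't? Shine red light on retinal pigment cells in unfuelled buffer, and their nitric oxide signal stays flat. With pyruvate present, it climbs, possibly because respiration now has something to run on.

Or stretch an isolated mouse muscle in buffer containing glucose and amino acids. Its growth signals switch on, but protein synthesis doesn't measurably follow. In complete medium it does, perhaps thanks to extra nutrients. Both apparent failures depend on what was left out of the liquid.

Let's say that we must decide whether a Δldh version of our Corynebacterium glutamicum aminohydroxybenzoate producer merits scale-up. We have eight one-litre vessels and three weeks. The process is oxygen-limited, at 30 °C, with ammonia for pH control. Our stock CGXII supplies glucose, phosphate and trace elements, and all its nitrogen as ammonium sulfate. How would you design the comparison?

Start by asking what our own liquid leaves out, because plenty of fuel never guarantees plenty of everything else. Our stock is the simple buffer, standard CGXII is the fuller medium, and the missing item is urea. Without it, Δldh grows to about half the parent's biomass. You'd have a ready explanation in lost NAD+ regeneration, and you might throw away the better producer.

No muscle could tell you this next fact: urea restores that strain's growth to around the parent's. We don't know whether nitrogen, CO2 or something else is responsible.

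So fill your eight vessels with two strains, with and without 5 g/L filter-sterilised urea, in duplicate. Match stirring, airflow and volume. Shortlist by titre over dry biomass at one common time, keeping an eye on titre itself. Then run mutant against parent in fed-batch, both with urea. Expect a smaller advantage than the ratio suggested, and decide on titre, yield and volumetric productivity.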